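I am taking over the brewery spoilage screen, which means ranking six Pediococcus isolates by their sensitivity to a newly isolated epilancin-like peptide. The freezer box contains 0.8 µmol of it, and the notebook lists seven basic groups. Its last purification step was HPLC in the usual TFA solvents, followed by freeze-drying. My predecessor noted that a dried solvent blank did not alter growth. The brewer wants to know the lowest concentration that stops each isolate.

That blank is less reassuring than it looks, because it contained no peptide. My concern is the trifluoroacetate that stays bound to cationic residues after drying. It can depress the activity of epilancins while doing nothing to cells directly, so all six isolates might seem harder to inhibit than they are.

Dilute hydrochloric acid will release it as volatile TFA. For 2 mM HCl, the milliliters per equivalent are micromoles of peptide times basic groups, divided by two. Here that is 0.8 × 7 ÷ 2 = 2.8 mL, and I will use 5.6 mL for two equivalents.

On Monday I will dissolve the solid in that volume, freeze it in liquid nitrogen and lyophilize it to dryness overnight. Tuesday and Wednesday will be the same. Thursday is the earliest I can dissolve it in sterile water, recheck its mass and concentration, and start serial dilutions.

I am extrapolating from epilancin 15X, so I will spare some starting material for replicated, equimolar tests of both forms. Only a gap beyond twofold would persuade me that this peptide benefits.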